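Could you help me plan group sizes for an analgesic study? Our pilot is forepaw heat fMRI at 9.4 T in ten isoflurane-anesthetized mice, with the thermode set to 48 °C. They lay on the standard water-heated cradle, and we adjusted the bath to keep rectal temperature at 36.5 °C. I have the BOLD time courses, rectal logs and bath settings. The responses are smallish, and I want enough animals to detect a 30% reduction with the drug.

Your mice got all their warming through the floor. They lost heat nearly everywhere and regained it through one patch of belly, so approximately:

contact − core temperature = (heat loss − metabolic heat) / (contact area × conductance per unit area).

On a conventional cradle, that patch can reach 44–47 °C with a normal rectal reading and a back near 35 °C. Heat nociceptors start firing around 40–42 °C. Your pilot may therefore include a second, continuous noxious stimulus, which could damp forepaw responses through diffuse noxious inhibitory control. An analgesic might act on both inputs, and more animals would not separate them. Settle this before fixing group sizes.

1. Calibrate thin fiber-optic probes, including in the magnet, where some read several degrees low.
2. Reproduce the pilot's cradle, coil and bath settings with a mouse in the bore. Once rectal temperature is steady, measure between skin and floor directly over the pipes, at mid-trunk and at the front. Add back, scalp and air readings, and keep every site separate.
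3. If any contact exceeds about 39 °C, warm the surroundings so the floor can run cooler. Ideally, support the mouse on a grid in a chamber with independently heated floor and shell, with air near 36 °C.
4. Confirm that rectum, back and belly stay within about 0.5 °C of target.
5. Measure the stimulus at the paw, which may be a couple of degrees below the setting, and compare it with the belly readings.

If you change the warming, repeat the pilot. Cradle heat's effect on BOLD is untested, so do not assume responses will grow. Then use roughly n = 16 × (SD / difference)² per group for 80% power at a two-sided 5% level, taking the difference as 30% of the new mean response.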